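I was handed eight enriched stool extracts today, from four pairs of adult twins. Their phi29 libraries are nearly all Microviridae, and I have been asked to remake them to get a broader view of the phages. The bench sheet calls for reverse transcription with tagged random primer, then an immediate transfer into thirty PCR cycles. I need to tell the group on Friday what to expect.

I see no second-strand step, but does that exclude single-stranded DNA? Reverse transcriptase can copy it, and with no cleanup, tagged primer survives into the PCR, where it can tag the other end. So I should predict nearly all Microviridae again. That outcome would not vindicate phi29, since both preparations might favor these genomes. My explanation is unproven and labs disagree on the outcome, so I will pilot two extracts against their own earlier libraries, adding known amounts of single- and double-stranded DNA to check relative recovery.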